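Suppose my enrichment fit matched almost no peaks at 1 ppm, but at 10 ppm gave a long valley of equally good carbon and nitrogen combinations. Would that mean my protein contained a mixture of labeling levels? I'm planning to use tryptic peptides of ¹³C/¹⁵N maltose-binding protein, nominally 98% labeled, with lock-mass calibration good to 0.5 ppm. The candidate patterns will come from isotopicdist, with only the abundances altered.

No. A failed fit tests the calculation as well as the sample, and yours uses software well away from its home conditions. Approximations chosen for those conditions can fail elsewhere, and relaxing the match to accommodate them discards real information.

Your simulator was designed around natural abundance. If it displaces the heavy peaks, a strict tolerance will find nothing, and a generous one will blur the 6.3 mDa difference between the carbon and nitrogen shifts. A perfectly uniform sample could give both results, and you might throw away a good batch.

With labeling this high, isotopicdist can be off by upwards of 5 ppm for peptides, far more than your calibration error. The evidence is narrow, and its natural-abundance defaults are only the probable explanation, so don't try a fixed correction. Regenerate the patterns using direct centroids from emass, and check that the simulated mean mass equals the sum of the abundance-weighted atomic masses. Refit large, intense peptides at 1 ppm. If the simulator was responsible, the matches should return and the valley should shrink to a compact well.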